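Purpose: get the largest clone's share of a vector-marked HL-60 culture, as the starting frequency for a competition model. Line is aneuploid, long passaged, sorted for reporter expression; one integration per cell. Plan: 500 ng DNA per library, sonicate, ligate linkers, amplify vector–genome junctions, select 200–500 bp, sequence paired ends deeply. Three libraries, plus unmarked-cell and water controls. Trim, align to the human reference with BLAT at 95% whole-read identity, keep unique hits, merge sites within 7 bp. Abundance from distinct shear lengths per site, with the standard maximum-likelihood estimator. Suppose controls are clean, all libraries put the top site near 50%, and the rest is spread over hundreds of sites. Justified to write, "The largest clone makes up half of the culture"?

The claim requires junction counts to scale with cell numbers in the same way for the largest clone as for the small ones. Aneuploidy might distort this, but with one integration per cell, each cell contributes one target regardless of its other chromosomes. Sorting makes the unmarked fraction a minor concern, and earlier selection during passage is simply part of the culture being measured. Clean controls argue against contamination. Unique mapping can lose sites in repeats, although a large missing clone should show up as a recurring junction among the rejected reads.

Counting shear lengths avoids most PCR bias, but it depends on different molecules usually breaking at different positions. At roughly 7 pg per cell, 500 ng represents about 70,000 cells, so a clone at 50% supplies about 35,000 junctions. A 200–500 bp window offers only about 300 distinct lengths. Even at 5% recovery, some 1,750 molecules would compete for those lengths and occupy nearly all of them. A minor clone supplying 100 junctions would yield about five molecules, almost all distinguishable. The method therefore counts small clones well while approaching a ceiling for the large one.

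The maximum-likelihood estimator corrects for coincident lengths while a useful number remain unoccupied. Once nearly all are filled, very different abundances give almost the same data, and the estimate rests on a few rare lengths and the assumed length distribution. Recovery has not been measured, so saturation is not certain, but avoiding it would require recovery of only a few percent or less. The likely error is an underestimate, and a clone at 80% could plausibly be reported near 50%. Three libraries would share the same ceiling and could agree closely, while deeper sequencing cannot create more lengths.

That uncertainty would pass directly into the competition model, so the sentence is not justified on this evidence. I would build the libraries with linkers carrying a random molecular barcode of about 12 bases, attached before amplification, and count error-corrected combinations of barcode and shear position at each site. The share from those counts should be the model's starting frequency, and "half" should be written only if they support it.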